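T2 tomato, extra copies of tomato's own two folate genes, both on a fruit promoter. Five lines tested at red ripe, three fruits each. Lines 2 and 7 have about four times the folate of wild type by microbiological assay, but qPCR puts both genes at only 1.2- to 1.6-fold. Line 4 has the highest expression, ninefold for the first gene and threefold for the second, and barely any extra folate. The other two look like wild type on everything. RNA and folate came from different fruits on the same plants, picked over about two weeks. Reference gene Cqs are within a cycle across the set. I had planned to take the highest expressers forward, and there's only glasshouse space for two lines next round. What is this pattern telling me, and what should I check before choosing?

I'd provisionally take lines 2 and 7, since folate is the trait you want. Most likely your RNA missed the relevant window: fruit promoter activity changes with ripening, while folate accumulates, and you sampled different fruits. Also, coding-region primers count native and transgene transcripts together, so if the native copies are turned down, active transgenes can give near-normal totals. That can happen with thiamin genes in Arabidopsis, but is only a possibility here. Line 4 may be limited by precursor supply or imbalance between the enzymes, or its signal may be genomic DNA.

Tag flowers or fruit and harvest at breaker, breaker plus three days and red ripe, using several plants per line and wild type. Split each frozen powder between RNA and folate, with ascorbate in the folate extraction. Use transgene-specific primers and no-RT controls, plus primers in a native-only untranslated region to see whether native expression has dropped.

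If 2 and 7 stay high and folate segregates with the transgene, keep them, ideally confirming by HPLC or LC-MS. Only reconsider line 4 if its folate rises on retesting.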